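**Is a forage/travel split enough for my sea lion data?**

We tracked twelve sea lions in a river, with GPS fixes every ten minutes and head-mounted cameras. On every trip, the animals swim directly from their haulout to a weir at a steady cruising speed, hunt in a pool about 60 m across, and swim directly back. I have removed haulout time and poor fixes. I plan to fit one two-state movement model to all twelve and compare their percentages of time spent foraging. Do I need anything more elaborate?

**Best answer**

Two states will do the job here.

The time to worry is when animals mix tight searching inside patches with looser searching over the surrounding area. A pooled hidden Markov model with a single search state can file the looser movement under transit. Because some individuals do more of it than others, their foraging budgets then appear to differ when only their search scales do. You would check that by comparing against a pooled model with focused search, broad search and transit.

Your animals, however, all hunt in the same small pool and cruise directly to and from it. That gives you one search scale and no wandering to misfile. An extra state might improve BIC simply by separating upstream from downstream swimming, which would add nothing to a foraging budget.

Go ahead with gamma step lengths and wrapped Cauchy turning angles, using a range of starting values. Map the decoded states as a routine check, then compare the proportion of search intervals among animals. Your footage can confirm how much of the pool time involves feeding.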